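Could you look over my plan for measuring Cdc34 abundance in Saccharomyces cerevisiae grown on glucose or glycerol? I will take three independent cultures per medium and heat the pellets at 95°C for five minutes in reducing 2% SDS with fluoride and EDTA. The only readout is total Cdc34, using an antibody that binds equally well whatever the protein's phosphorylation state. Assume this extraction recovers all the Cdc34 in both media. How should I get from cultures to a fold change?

Your extraction suits the job. Hot SDS becomes a concern when the readout is a phospho-specific band: the phosphoserine 97 signal of this same protein disappears with that treatment and calls for glass-bead lysis. You, however, recover all the Cdc34 and detect it regardless of phosphorylation, so your measurement does not depend on that signal.

1. Grow all six cultures to a similar mid-log density. Glycerol cultures grow more slowly, so harvest by density to avoid comparing different growth phases.

2. Collect equal numbers of cells, remove the medium, and freeze the pellets promptly so that you can process them together.

3. Resuspend each in the same volume of your SDS buffer, heat at 95°C for five minutes, spin out the debris, and keep the supernatant.

4. Measure protein with an assay that tolerates both your detergent and your reducing agent.

5. Blot a twofold dilution series of pooled extract. Choose a load in the range where the Cdc34 signal rises in proportion to the amount applied. This has a large effect on your answer, since saturated bands conceal real differences.

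6. Run equal protein from all six samples on one gel. After transfer, stain the membrane for total protein and image it. The stain is a safer reference than a glycolytic enzyme, whose abundance may change with carbon source.

7. Block, probe for Cdc34, and record an unsaturated image.

8. Subtract local background from each band and divide by the total-protein signal of its lane. Divide the mean glycerol value by the mean glucose value to obtain the fold change, and show the individual cultures so that readers can see the spread.

Go ahead with hot SDS as planned, and report the result as Cdc34 abundance relative to total protein.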